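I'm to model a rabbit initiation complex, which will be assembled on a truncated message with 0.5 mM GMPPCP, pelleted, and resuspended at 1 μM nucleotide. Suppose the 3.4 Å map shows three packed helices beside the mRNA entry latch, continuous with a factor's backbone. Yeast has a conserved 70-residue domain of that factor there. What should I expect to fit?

An emptied binding site will have met a concentrated additive. Small molecules can probably linger in such places after dilution, and then be mistaken for part of the complex. With an isolated speck at this latch, I would try GMPPCP before borrowing anything from yeast.

But that confusion needs density small enough to be a nucleotide, about 0.5 kDa. Mine would have three helices and join a protein chain, and no free nucleotide could account for either. A 70-residue domain, at about 8 kDa, could account for both.

So I expect protein, most likely the conserved domain. I'll dock the yeast coordinates, substitute the rabbit residues, and refine as usual.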